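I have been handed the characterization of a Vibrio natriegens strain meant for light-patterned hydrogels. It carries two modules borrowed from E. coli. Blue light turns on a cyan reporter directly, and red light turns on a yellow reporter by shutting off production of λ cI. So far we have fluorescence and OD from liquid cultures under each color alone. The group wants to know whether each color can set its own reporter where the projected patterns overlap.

First I need to write down where cI is high, because that is where I should provisionally expect less cyan. It is high in darkness and under blue alone, and low under red or both colors. The cyan module has no designed cI target, but an inverter can still depress its neighbor. If I thought only about reporter load, I would expect dimmer cyan in the overlaps, when it may actually be brighter.

The single-color cultures cannot settle this. I will measure both reporters across a grid of both intensities, including zero. With blue fixed at an inducing level, I will calculate R as background-corrected cyan per OD with red, divided by the same quantity without red. R above one points toward repressor-associated suppression, and R below one toward burden. A value near one could hide both.

Then I will repeat with an inverter-free red module. Losing the dependence would implicate the inverter, though that control reverses the red response and does not match protein load. The evidence comes from a single E. coli strain, so in Vibrio even the direction needs measuring.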